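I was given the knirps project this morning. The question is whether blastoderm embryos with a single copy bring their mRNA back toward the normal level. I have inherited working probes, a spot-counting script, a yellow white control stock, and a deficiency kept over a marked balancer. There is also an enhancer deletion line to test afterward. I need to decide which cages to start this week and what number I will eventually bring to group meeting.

My first thought is to put deficiency virgins with control males and compare their embryos with the control stock. But then I would be changing the mothers as well as the knirps dose. Those females are short of every gene in the interval, and their eggs might push up transcription even of a zygotic gene. I could announce full compensation when it is really partial, and no number of embryos would warn me.

I will start by reading through the deleted genes for maternal roles. Whatever I find, my main cage will have yellow white virgins and deficiency males, and my control cage will have the same virgins with their own males. The reverse cross goes beside them so that I can see the parental effect. The enhancer line needs both directions too, with matched control mothers, or I might mistake a maternal boost for leftover compensation.

After sorting embryos by the balancer marker, I will divide the one-copy mean by the two-copy mean to get R for each direction. Recovery is 2R − 1. I will bootstrap over embryos for each R and for their difference. If that difference is tightly bounded near zero, I can stop worrying about direction. Otherwise I will show both and stand behind the value from deficiency fathers. Should the maternal cross finish first, its number stays provisional.

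Is there a shortcut? Two-copy siblings share a mother, but that only helps fully if her effect multiplies both classes equally. I do want an allele that is transcribed but makes no functional protein, which should read about 0.5 if feedback is responsible. Still, that tests my assay and can pass with a maternal effect present.

I cannot borrow a correction either. This effect is known from just one gene and deficiency, nobody has identified the factor, and the balancer might be involved. Mine could go either way or do nothing. A precise deletion should be less worrying, provided the gene has no maternal role. For now, I need three cages.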